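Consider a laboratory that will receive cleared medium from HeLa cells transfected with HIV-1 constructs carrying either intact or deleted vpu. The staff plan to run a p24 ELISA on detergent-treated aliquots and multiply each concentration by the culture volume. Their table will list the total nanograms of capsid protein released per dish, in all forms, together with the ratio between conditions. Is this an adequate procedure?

The procedure is adequate. Difficulty arises when a ratio from medium is presented as a ratio of particles, because the ELISA also detects free antigen. Pellets can then give a considerably larger difference, although results vary between laboratories and anyone making a particle claim should check locally.

Here the quantity sought is all released capsid protein. Free p24 belongs in that total, and a pellet would leave it out. The staff should assay the cleared medium as planned, multiply by volume, and report the ratio as a fold change in supernatant antigen.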